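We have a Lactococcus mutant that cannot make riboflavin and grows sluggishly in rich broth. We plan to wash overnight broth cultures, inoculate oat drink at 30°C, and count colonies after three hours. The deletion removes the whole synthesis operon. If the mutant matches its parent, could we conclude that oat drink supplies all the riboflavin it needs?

Most people would ask about revertants, but a missing operon cannot be restored by back mutation. My concern is that a brief test follows a long stay somewhere else.

Organisms keep the imprint of earlier surroundings, so a measurement can reflect where they have been. Cereal breeders meet this when they freeze leaves to rank hardiness: late-winter leaves predict survival better than newly hardened ones in the same test, possibly because natural frosts have conditioned their membranes.

For your cells, the earlier surroundings contain riboflavin. Flavin cofactors are reused and stay inside washed cells, and an eightfold surplus would cover three doublings, perhaps your whole experiment. You could credit the oats with a vitamin that came from the broth. Such carryover probably occurs with menaquinone in Listeria; in your strain it is a suspicion to test.

Even a mutant that struggles in broth may hold enough cofactor for hours of normal growth where demand is lower. Titrate riboflavin in defined medium, and choose a level that restricts yield without reducing viability. Grow both strains at that level and with plenty, then test each in oat drink with and without added riboflavin, titrating that dose separately. If only the depleted mutant fails, and the supplement rescues it, stores probably hid the requirement. If it keeps up over many generations, synthesis is dispensable there, and you can investigate what the oats provide.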